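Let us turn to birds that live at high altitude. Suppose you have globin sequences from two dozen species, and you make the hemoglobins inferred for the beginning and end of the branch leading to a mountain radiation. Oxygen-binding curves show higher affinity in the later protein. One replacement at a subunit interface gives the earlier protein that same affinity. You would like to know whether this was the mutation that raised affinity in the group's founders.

Those two proteins came from a program that worked backward from living species, under a model in which one change is usually more probable than several. Give it only birds that independently gained the same residue, and it will tend to push that residue into their shared ancestor. Your binding curves cannot expose the mistake, since a mutation can work in a background where it never occurred.

So we need more birds, above all the early branches within each mountain lineage, along with close outgroups. Collect every usable sequence, transcriptomes included. Recalculate the tree and both ancestors, relist the replacements, and examine each candidate's posterior probabilities and number of origins. Do the early branches lack your residue while separate younger clades carry it? Then suspect convergence. Check also that its position steadies across increasingly large subsamples.

Suppose the new ancestors still differ in affinity. That supports the functional shift, but it does not date your mutation. Put the revised candidates into the revised earlier hemoglobin, alone and together, and confirm the strongest in another reconstruction. Only a replacement with both secure placement and a demonstrated effect deserves to be called the likely cause.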